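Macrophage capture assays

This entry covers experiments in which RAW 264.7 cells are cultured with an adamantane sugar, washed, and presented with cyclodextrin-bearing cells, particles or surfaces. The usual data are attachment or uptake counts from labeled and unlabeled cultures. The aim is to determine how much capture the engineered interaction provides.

The cells meet adamantane while alive, which activates them, so labeled-versus-unlabeled counts can exaggerate recognition.

1. Without cyclodextrin, compare vehicle, labeling sugar, amantadine (up to 800 µM) and ManNAc (five times the labeling dose) to separate tag from sugar. Expect partial activation from amantadine and none from ManNAc.
2. Measure CD11b, CD86 and F-actin alongside an LPS control, because nitric oxide assays miss this response.
3. Calculate recognition as cyclodextrin-partner minus unmodified-partner capture within one labeled batch, which holds activation constant.
4. Calculate activation as labeled minus unlabeled capture of unmodified partners, which excludes recognition.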